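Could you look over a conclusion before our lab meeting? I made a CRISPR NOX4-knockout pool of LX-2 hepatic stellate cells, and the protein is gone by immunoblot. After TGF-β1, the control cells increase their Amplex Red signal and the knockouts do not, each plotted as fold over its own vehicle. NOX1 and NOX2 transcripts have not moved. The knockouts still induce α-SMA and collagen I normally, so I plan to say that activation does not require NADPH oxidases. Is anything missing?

That conclusion could label a strongly oxidase-dependent response as independent. NOX4-knockout stellate cells can lose the TGF-β-induced rise while making more H₂O₂ at rest, and your fold plot would hide this. NOX1 can sustain that output with unchanged expression, while p22phox, the subunit shared by NOX1–4, increases.

1. Return to the unnormalised readings for both genotypes, with and without TGF-β1. Convert them with a standard curve and calculate rate = H₂O₂ / (mg protein × hours).
2. Put all four rates on one axis. This comparison matters most. Low, flat knockout output means depletion worked, whereas high, flat output suggests another source.
3. Profile the other NOX and DUOX isoforms, CYBA (p22phox), NOXO1, NOXA1, RAC1 and the NOX2 partners. Confirm changes by immunoblot, and keep every detectable isoform as a candidate.
4. Treat the knockout with diphenyleneiodonium, starting near 2.5 µM. Measure H₂O₂ at 24 hours and markers at 48 hours. Loss of both suggests another oxidase, but the drug inhibits other flavoproteins too, so check viability and confirm genetically.
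5. Silence the candidate, probably NOX1, with siRNA in the knockout. Require both H₂O₂ and marker induction to fall. Start transiently, because stable double knockouts may be hard to obtain.
6. Run single and combined knockdowns in unedited LX-2 cells and a second line. If only the combination blocks activation, the redundancy is not merely an adaptation to editing.

If these tests agree, report redundancy. At the meeting, say only that losing NOX4 was insufficient to block activation. Consider independence only if activation persists while output is demonstrably suppressed.

Evidence for the raised baseline is narrow and results differ between labs, so let your own rates decide. That p22phox drives the extra activity is still a hypothesis, which you can test by lowering it to control levels.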